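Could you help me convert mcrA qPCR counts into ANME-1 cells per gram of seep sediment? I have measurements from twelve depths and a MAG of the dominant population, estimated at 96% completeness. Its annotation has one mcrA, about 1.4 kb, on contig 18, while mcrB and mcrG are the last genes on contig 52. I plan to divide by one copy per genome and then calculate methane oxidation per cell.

Check that divisor first, because it could make your genome counts twice too high. Some ANME-1 have a 1.7 kb operon mcrA plus a similar, shorter copy elsewhere. If assembly stops inside the operon copy, its remnant can go unannotated even in a highly complete MAG.

1. Extract the DNA from mcrG to the end of contig 52. Search all six frames against full-length ANME-1 McrA, or align nucleotides if the stretch is tiny.
2. On contig 18, check that mcrA has sequence on both sides, and look for flanking XerC/XerD-type integrases.
3. Align that gene and any remnant to one reference. Shared positions with different neighbors indicate two loci. Verify the junctions with reads and the assembly graph, and compare contig coverage and taxonomy.
4. Check your primer sites in both loci, recovering missing operon sequence by PCR if necessary.

If both copies amplify, divide by two. If too little sequence follows mcrG to decide, present both divisors. The result is genome equivalents, so state your assumed genomes per cell when calculating rates.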